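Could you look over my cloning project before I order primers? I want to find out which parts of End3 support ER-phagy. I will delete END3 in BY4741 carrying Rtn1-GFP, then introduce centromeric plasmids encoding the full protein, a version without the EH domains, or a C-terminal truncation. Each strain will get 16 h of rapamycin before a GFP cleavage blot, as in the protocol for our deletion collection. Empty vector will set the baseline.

Test your baseline before cloning. Fresh end3Δ cells become too damaged to analyze after 16 h in rapamycin, although the collection strain fares much better (an unquantified comparison with just one such strain). Your blot could therefore confuse restored survival with restored ER-phagy.

Count dead cells in two fresh knockouts after 3 and 16 h in 200 ng/mL rapamycin. If they survive, proceed. If they die, deplete degron-tagged End3 and Pan1 with 250 μM IAA for 90 min, add rapamycin and score Atg40-Atg11 colocalization at 3 h. Rescue in that system is untried, so establish it with full-length End3 before testing truncations.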